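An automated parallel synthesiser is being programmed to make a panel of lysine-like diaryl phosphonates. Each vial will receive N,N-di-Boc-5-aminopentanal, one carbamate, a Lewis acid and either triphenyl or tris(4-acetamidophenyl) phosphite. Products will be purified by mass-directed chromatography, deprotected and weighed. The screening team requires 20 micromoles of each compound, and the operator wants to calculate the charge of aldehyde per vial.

The weighed amount equals the aldehyde charge multiplied by the condensation yield, c, and the deprotection yield, d. The charge must therefore be 20/(c × d) micromoles.

The value of c depends on the aldehyde remaining available to the carbamate. A side-chain nitrogen bearing one Boc group attacks that aldehyde to form a six-membered ring. Two Boc groups should prevent this, but Lewis acid may strip one off. Whatever the exact cause, c is 0.05 at best, so every vial needs at least 400 micromoles.

An azide has no N–H with which to close that ring. With 5-azidopentanal, c should be near 0.6, giving a charge of about 33/d micromoles. Precedent is sparse, so measure c and d in pilot vials.

Program 16 hours at room temperature without reductants, pairing triphenyl phosphite with copper(II) triflate in dichloromethane and the acetamido phosphite with boron trifluoride etherate in acetonitrile. Follow with about 72 hours over polymer-supported triphenylphosphine in moist THF, then filtration. Keep the azide stock small, shielded, undistilled and free of inorganic azide.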